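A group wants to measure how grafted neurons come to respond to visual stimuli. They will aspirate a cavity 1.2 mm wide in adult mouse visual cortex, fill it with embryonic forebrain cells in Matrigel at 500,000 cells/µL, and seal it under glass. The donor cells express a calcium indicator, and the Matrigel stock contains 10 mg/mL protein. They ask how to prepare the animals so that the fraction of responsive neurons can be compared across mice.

Comparable responses require comparable grafts that touch the host. Such grafts need their cells retained, but walls and packed cells may already provide support, making the usual 3-4 mg/mL firm-gel minimum unnecessary. Extra Matrigel also has a cost, since Matrigel-to-medium ratios of 1:2 or 1:3 tend to give variable grafts with gaps. At 1:5, grafts are smaller, though possibly better vascularized. Therefore, use cold 1:4, giving 10 ÷ 5 = 2 mg/mL, and allow 10-30 minutes to set. The support explanation is untested and laboratories' results differ, so first pilot 1:3, 1:4 and 1:5, checking area and borders at two weeks.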